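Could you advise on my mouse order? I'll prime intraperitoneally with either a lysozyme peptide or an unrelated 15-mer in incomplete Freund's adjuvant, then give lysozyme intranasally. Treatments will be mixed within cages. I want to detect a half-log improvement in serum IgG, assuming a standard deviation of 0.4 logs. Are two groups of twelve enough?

Cage effects would be the usual worry, but mixing treatments within cages takes care of them. What concerns me is that your only reference group receives something the body can respond to. When both treatments can act, their difference won't tell you which one did, however many animals you buy.

If your 15-mer pulls titers down, you will credit the lysozyme peptide with a benefit it never gave. An unrelated peptide can lower the later antibody response about threefold, even without homology or detectable immunogenicity after priming alone. The evidence is narrow and the cause unproven, but that is the whole effect you are seeking.

Order for a third, concurrent group primed with adjuvant alone and given identical lysozyme doses. The rule of 16s²/d² gives about eleven per group for 80% power, so take about fourteen to allow for multiple comparisons. Analyze log10 titers by ANOVA with Tukey intervals, and claim improvement only if the lysozyme peptide beats both other groups.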